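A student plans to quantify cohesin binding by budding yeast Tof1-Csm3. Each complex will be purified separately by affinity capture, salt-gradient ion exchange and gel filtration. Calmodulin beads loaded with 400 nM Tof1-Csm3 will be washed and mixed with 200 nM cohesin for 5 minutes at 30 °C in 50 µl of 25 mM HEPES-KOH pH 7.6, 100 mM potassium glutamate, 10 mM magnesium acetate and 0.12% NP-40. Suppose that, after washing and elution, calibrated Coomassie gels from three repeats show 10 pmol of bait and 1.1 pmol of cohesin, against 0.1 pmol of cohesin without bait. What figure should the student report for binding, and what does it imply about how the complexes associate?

The student should report about 0.10 mol of cohesin bound per mol of Tof1-Csm3, with the variation across the three repeats. The result supports a direct interaction between the complexes, recovered at substoichiometric levels under these conditions.

Subtracting the no-bait background gives 1.1 − 0.1 = 1.0 pmol of cohesin on 10 pmol of bait. The measured bait is the right denominator, because not everything offered to the beads is necessarily retained. The reaction contained 10 pmol of cohesin (200 nM in 50 µl), so specific binding also equals 10% of the input. Total recovery is elevenfold above that on beads alone.

Both complexes can bind DNA, so could co-purifying DNA or another protein be bridging them? Enough would have to survive purification to tether a tenth of the cohesin. Salt-gradient ion exchange generally separates proteins from nucleic acids and loosely bound partners, and each complex also passes through affinity capture and gel filtration. Bridging is therefore unlikely, and direct binding is the reasonable interpretation.

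The ratio means that roughly one in ten bait complexes still holds a cohesin after washing, assuming one cohesin per bait. Because bound cohesin can dissociate during washes, it does not give an equilibrium dissociation constant or the stoichiometry of the assembled complex. Recovery at this level is consistent with a modest-affinity or transient association.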